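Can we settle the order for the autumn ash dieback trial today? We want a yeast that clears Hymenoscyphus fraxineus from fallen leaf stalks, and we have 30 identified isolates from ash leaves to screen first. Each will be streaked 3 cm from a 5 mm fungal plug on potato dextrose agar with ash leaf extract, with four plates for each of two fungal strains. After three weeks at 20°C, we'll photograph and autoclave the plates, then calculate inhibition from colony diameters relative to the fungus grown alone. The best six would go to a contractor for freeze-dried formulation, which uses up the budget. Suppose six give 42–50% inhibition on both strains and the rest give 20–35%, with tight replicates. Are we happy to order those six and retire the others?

My first concern with picking six from thirty is chance, but tight replicates, a gap between 35% and 42%, and agreement across two strains make a lucky ranking unlikely. Slow fungal growth could compress the differences, yet three weeks with ash leaf extract would evidently have been enough to separate them. I would believe that these six are the best at restricting growth on this agar.

Does that make them the best at clearing stalks? The fungus is already established in a fallen stalk, where it becomes protected by a melanized layer, so clearing it means killing or displacing existing mycelium. A colony reaching half the control diameter has still grown, and may be entirely alive. A yeast giving 30% inhibition might do more lasting damage, and the photographs would not tell me. Starting 3 cm apart also favours diffusible or volatile inhibitors made on rich medium, while giving little credit to contact attack or colonization of stalk tissue.

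I could subculture the inhibited mycelium before autoclaving to see whether it recovers. That would help distinguish suppression from killing, but would still leave open whether the yeast can reach the fungus inside a stalk. If the order were cheap to revise, I might accept that uncertainty. Here it spends the whole budget, and retiring the others risks losing the useful isolate. Infected stalks and isolation plates are comparatively cheap, although testing them will cost some weeks.

I'm confident that diameters alone cannot justify this order, though the same six may yet win. I would not order today. Keep all thirty, apply them to infected stalks at autumn temperatures alongside untreated controls, and then attempt to reisolate the fungus from surface-sterilized pieces. Send the contractor up to six that most clearly reduce recovery of living fungus.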